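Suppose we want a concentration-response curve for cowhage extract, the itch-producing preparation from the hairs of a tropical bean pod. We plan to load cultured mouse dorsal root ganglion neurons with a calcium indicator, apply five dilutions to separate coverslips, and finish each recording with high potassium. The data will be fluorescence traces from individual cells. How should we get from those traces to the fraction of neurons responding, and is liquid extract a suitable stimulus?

Start from how the signal arises. Extract reaches a neuron, intracellular calcium rises, and the indicator brightens. Dividing the change by baseline fluorescence allows for differences in dye loading, giving ΔF/F₀ = (F − F₀)/F₀. High potassium identifies the excitable cells, which form the denominator.

In living skin there is a further step, because activated nerve endings can dilate vessels. Cowhage spicules raise perfusion over roughly 1 cm² of healthy human forearm, while injected extract produces an axon-reflex flare about ten times as large. Someone who needs injected itch without widespread flare should therefore choose β-alanine or BAM8-22.

Here the neurons sit on coverslips. There are no vessels and no blood flow to increase, so flare cannot contribute to the traces.

Subtract background, set a response threshold from baseline noise, and include vehicle applications. At each dilution, divide the number of cells responding to both extract and potassium by the number responding to potassium. Plot that fraction against log concentration, keeping track of independent cultures. Use the liquid extract as planned.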